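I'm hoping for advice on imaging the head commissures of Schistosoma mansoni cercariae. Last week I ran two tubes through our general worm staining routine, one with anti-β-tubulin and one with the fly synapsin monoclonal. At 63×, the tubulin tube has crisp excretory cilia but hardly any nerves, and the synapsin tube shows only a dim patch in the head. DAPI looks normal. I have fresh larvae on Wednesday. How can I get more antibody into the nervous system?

Check whether your routine contains Proteinase K, and if so, remove it. Those crisp cilia show that antibody is already getting inside. As little as 2 µg/mL for five minutes often produces your tubulin pattern, and synapsin staining suffers too. The likely cause is epitope loss, which a harsher digest would worsen.

On Wednesday, add one volume of 8% formaldehyde in artificial pond water to one volume of larvae, mix hard, and wait 2 hours. Wash with PBS containing 0.3% Triton X-100. For permeabilization, use only 1% SDS in PBS for 20 minutes, on the bench so that it stays dissolved. Wash again and block for about 2 hours. Apply primary overnight at 4 °C, wash for upwards of 2 hours, and apply secondary at 1:500 overnight at 4 °C.

Look for commissures joining the longitudinal cords and a clear neuropil among the nuclei. If they are present but faint, try tyramide amplification. The protease effect has only been described qualitatively, so confirm the diagnosis by digesting a spare aliquot and imaging its nerves at identical settings.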